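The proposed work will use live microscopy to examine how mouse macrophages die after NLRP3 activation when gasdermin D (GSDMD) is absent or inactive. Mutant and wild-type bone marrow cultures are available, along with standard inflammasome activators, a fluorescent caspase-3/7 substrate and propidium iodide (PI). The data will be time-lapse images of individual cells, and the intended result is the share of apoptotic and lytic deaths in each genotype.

**Key decision.** We will stimulate with 5 mM ATP. Nigericin is tempting because it avoids ATP's receptor-driven blebbing, but it can make GSDMD-deficient cells look necrotic even while caspase-3 and caspase-8 are cleaved. The cause is probably osmotic, although this is unproven. The resulting undercount of apoptosis could reverse our conclusion.

Counting substrate-positive cells would not correct the error, because pyroptotic macrophages become positive as well. Classification will therefore combine shape with the order of the signals.

**Workflow.**

1. Prime both genotypes for three hours with 100 ng/mL LPS. Include wells that will receive ATP with NLRP3 inhibited or deleted.
2. Two hours before stimulation, add the substrate and 0.1 µg/mL PI.
3. Acquire a baseline, add ATP, and image at once and every few minutes. Continue some wells past two hours to capture secondary necrosis.
4. For every cell, compute lag = PI onset time − substrate onset time. Define simultaneous from the spread of wild-type lags.
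5. Classify shrinkage and fragmentation with a clearly positive lag as apoptosis, regardless of later lysis. Classify swelling with simultaneous signals as primary lysis. Report discordant cells as ambiguous, and do not score passing blebs as death.
6. Express each class as a fraction of the deaths in that genotype.
7. Build population curves by dividing positive counts by the count in a detergent-permeabilized well of matching genotype and density. Expect the substrate to lead PI by roughly an hour in mutants and to rise with it in wild-type cells.

**Uncertainty.** No single-cell cutoff has been validated, and slow substrate entry can make caspase activation appear late. We will check doubtful results by looking for annexin V staining without PI uptake, or strong caspase-3 and caspase-8 cleavage. Evidence for the trigger difference is limited and other groups' findings are mixed, so we will first compare ATP with nigericin in our own cultures.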